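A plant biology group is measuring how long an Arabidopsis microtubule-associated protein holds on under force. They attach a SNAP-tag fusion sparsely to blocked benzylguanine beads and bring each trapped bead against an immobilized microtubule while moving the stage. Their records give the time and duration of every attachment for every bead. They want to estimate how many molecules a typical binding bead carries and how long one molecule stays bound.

Consider two ways a molecule can ride on a bead. If covalently anchored, it survives release and binds again. If merely adsorbed to the blocking layer, it can be pulled away, which probably explains beads that bind only once despite careful coupling and blocking. Its rupture rate is k(bond) + k(anchor), so counting every binder inflates occupancy and may shorten lifetimes.

Repetition therefore separates the two, provided pulling leaves the protein intact and rebinding is observable. Define activity as two or more loaded events. With random arrivals at rate k, a search lasting T misses a real molecule with probability exp(−kT)(1 + kT), which is below 2% when T = 6/k.

Divide repeat binders by all beads tested to get f, listing single-event beads separately. Poisson loading gives mean occupancy λ = −ln(1 − f), so at f = 0.1 about 95% of active beads should carry one binding unit. Use lifetimes only from repeat binders that always release in one step.

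The rule rests on qualitative controls with one actin-binding protein. Check it here by treating beads lacking benzylguanine identically, full fusion included. They should almost never pass.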